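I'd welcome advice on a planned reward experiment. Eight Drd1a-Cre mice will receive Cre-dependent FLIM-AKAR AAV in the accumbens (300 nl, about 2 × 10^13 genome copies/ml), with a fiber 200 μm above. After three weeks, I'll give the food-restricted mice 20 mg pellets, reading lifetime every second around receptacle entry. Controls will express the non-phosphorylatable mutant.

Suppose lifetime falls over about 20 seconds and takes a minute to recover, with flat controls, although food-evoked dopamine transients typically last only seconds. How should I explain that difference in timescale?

FLIM-AKAR's lifetime falls when PKA phosphorylates it and recovers when phosphatases reverse this, so it reports their accumulated balance. Brief D1 receptor activation generates cAMP that outlasts the dopamine, and recovery requires cAMP breakdown, PKA reassembly and dephosphorylation.

Could the overexpressed sensor itself slow things? It would have to dominate the enzymes' workload, but at roughly micromolar levels it joins a much larger pool of native substrates, so that is unlikely. The cascade already accounts for tens of seconds.

With flat mutant controls supporting a phosphorylation signal, explain the difference as intracellular integration: seconds of dopamine become about a minute of elevated net PKA phosphorylation in D1 neurons.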